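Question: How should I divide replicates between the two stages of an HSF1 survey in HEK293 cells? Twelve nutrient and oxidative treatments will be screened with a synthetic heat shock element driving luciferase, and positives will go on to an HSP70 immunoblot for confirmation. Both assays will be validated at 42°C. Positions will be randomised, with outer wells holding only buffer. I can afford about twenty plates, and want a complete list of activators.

Best answer: Edge effects are the standard worry in plate screens, but your layout deals with them. Your budget rests on a less obvious assumption, that two filters in series will both pass real positives from stimuli neither was tested with. Targets of one regulator can differ in which inputs they reveal, perhaps because the upstream pathways favour different promoters. Replication reduces noise, but does little for an assay that scarcely responds.

In budding yeast, heat strongly induces both HSE-lacZ and tagged Hsp26 or Btn2, yet the synthetic reporter can catch peroxide and nearly miss glucose starvation, while the tagged proteins do the opposite. If your assays split likewise, some activators would never reach the blot and others would be rejected by it, leaving a very reproducible but incomplete list. The yeast results aren't uniform across labs, so for human cells this is something to test.

Spend your first plates running both reporter types against all twelve treatments, with a few doses and times and matched medium changes for the mocks. Add a second native target to the blots if you can. Assign each treatment whichever readouts respond reproducibly, and use their variability to set the number of independent repeats, giving most to small responses. Keep anything detected by either type as a candidate. Reserve the remaining plates for confirming through the responding promoter, where mutating the heat shock elements should remove an HSF1-dependent signal.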